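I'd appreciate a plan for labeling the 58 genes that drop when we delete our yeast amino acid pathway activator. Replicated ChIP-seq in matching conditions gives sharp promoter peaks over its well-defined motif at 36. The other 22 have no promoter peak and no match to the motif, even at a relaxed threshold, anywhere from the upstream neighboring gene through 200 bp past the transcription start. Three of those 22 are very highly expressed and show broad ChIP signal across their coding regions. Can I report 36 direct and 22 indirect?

A rushed overlap of genes and ChIP signal would give you 39 direct targets by counting the three broad patches. Highly transcribed genes often collect nonspecific signal, and your split of 36 and 22 is the sensible one.

Calling a peakless gene indirect becomes risky when its promoter contains the factor's motif. ChIP can fail at occupied sites, including those close to transcription starts, so such a gene would remain a candidate until tested without crosslinking or antibodies. Your 22 have no match, and your search was permissive and extended beyond the start. There is no recognizable promoter site for ChIP to have overlooked.

You can therefore finish in the ordinary way:

1. Label the 36 genes likely direct. Each combines dependence on the activator with a localized promoter peak over its motif.
2. Discount the diffuse coding-region signal at the three highly expressed genes, and explain that decision in a footnote.
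3. Label all 22 remaining genes likely indirect, since they have neither a promoter peak nor a motif.
4. Tabulate each gene's expression change, adjusted p-value, peak position and motif position, leaving the last two empty where appropriate.
5. State the growth conditions, peak-calling settings, motif threshold and search window in your methods, so readers can see what supports the negative calls.

Keep the word "likely" in both labels. Binding together with an expression change does not prove that a particular site drives the response, and a motif search does not address recruitment through another protein. Those are the normal limits of this kind of classification.

You do not need another ChIP dataset or UV footprinting to make this table. Footprinting evaluates occupancy at known motifs, and these 22 promoters offer none to evaluate. Go ahead and write it up.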